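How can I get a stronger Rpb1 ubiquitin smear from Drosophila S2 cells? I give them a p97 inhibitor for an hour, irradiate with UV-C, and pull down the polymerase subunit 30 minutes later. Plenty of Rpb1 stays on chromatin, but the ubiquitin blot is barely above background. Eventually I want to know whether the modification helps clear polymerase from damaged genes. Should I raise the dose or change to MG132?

Try omitting the drug. During that hour, ubiquitin probably becomes tied up in conjugates the cell cannot process, leaving little for the UV response. MG132 can do the same. Your chromatin signal offers no reassurance, because a protein can be retained while carrying less ubiquitin.

This suppression is known from two human repair proteins in whole-cell material. Depletion is an inference, and other labs report mixed outcomes, so test it in your fly cells as follows.

1. Irradiate drug-free cells and sample at perhaps 5, 15, 30 and 60 minutes to find the peak. Use denaturing lysis and a nuclease digestion to recover DNA-bound polymerase.
2. At the peak, compare vehicle, your present pretreatment, and inhibitor added immediately after UV. The last option is unproven and is only worth keeping if it beats vehicle.
3. Pair every condition with unirradiated cells. Divide ubiquitin signal by pulled-down Rpb1, then divide by the same ratio for unirradiated vehicle.
4. Examine another protein that gains ubiquitin after UV in your cells, and ideally blot for free ubiquitin. If pretreatment lowers both, a cell-wide shortage is likely.

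For the clearance question, replace endogenous Rpb1 with a ubiquitylation-deficient version, alongside a wild-type rescue. Rpb1 is essential, so you will need conditional removal. Verify that the mutant assembles into working polymerase and that other substrates are still modified, then compare residence on damaged chromatin.

Finally, treat the mutant cells with the inhibitor. Any further change points to drug effects beyond Rpb1 ubiquitylation. Simply removing Rpb1 cannot make that distinction, since everything that depends on the protein goes with it.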